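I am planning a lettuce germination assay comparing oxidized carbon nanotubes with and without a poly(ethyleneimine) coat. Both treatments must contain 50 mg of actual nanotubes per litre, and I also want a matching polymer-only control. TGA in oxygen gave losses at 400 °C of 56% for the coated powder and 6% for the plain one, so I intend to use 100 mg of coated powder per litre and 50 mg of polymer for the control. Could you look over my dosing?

Both doses depend on the powder being half polymer, which those curves cannot establish. Polyamine-coated tubes seem to oxidize with their coating while plain tubes remain intact, so even a blank-corrected loss may be two or three times the polymer content.

Before weighing out doses, wash the coated powder to remove free polymer and other nitrogen sources. Send thoroughly dried coated powder, plain tubes and the same polymer for replicate CHN analysis. Provided the nitrogen increase stands clear of the scatter, the polymer mass fraction is f = (N_coated − N_plain)/(N_polymer − N_plain).

Use 50/(1 − f) mg of coated powder per litre, and f times that amount for the polymer control. If f were 0.22, you would need about 64 mg and 14 mg. Your present plan would then deliver 78 mg of tubes per litre, and the extra exposure could pass for an effect of the coating.

Premature burning is inferred from only a few materials, so cross-check f against the polymer you added minus that found in the supernatant and washes.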